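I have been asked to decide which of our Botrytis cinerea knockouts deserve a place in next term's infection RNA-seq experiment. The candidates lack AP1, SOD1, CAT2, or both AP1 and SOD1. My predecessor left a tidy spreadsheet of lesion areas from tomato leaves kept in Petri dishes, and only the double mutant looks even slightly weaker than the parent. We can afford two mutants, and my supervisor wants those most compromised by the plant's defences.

I can't rank them from this sheet. Detached tomato can flatten real detoxification defects, and I could discard ap1 although it is attenuated on other hosts.

First I'll confirm normal unstressed germination and growth, and agreement between independent transformants. Then I'll test everything together on tomato and attached bean, Nicotiana benthamiana and Arabidopsis, with three runs, five plants per host and at least three inoculations per plant and strain. I'll use ungerminated conidia at 100,000/mL, since pregermination increases oxidant tolerance.

At 48–60 hours I'll record lesion frequency, subtract droplet areas and divide by the parent's mean for each host and run. My model needs strain, host and strain × host, plus run and plant. A supported interaction means ranking by host.

Next comes Arabidopsis with impaired RBOHD activation. I'll calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. Attenuated mutants with R convincingly above one get priority, even if rescue is partial.

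Evidence for the host ranking is thin, so I'll also compare attached and detached tomato.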